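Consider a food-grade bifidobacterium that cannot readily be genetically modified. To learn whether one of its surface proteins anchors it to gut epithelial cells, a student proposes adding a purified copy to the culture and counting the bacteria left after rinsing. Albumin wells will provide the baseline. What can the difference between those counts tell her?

Call the baseline count A. Let the added protein prevent a fraction f of those attachments, while creating B new ones by fastening bacteria to host cells. In this simple accounting, the treated count is A(1 − f) + B.

She wants f, but one difference cannot supply two unknowns. B can also dominate: Lactobacillus plantarum Lp_0018, at 10 µg/ml, brings counts on carcinoma cells to roughly 10A to 30A. Removing its bacteria-binding region removes B.

Is B appreciable in her organism? It could well be if her protein binds both partners, so she should measure each interaction separately. Any bacterial binding, or a count above A, calls for a fragment verified to bind only host cells. She then runs fragment, complete protein and albumin together at 10 µg/ml, and calculates f = 1 − (fragment count/A).

Does a positive f reflect blockade of the native protein's own sites? Most likely, though other adhesins might use them too. She should rely on the complete protein only if it neither binds bacteria nor raises the count.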